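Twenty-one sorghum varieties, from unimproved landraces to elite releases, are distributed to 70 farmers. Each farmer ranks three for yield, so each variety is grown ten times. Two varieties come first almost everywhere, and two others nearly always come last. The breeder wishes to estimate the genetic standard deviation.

A hasty estimate would probably make these varieties seem too alike. When means fitted from ranks enter an inverse-variance weighted mixed model, consistent winners and losers have huge variances and scarcely count. Plot each mean's quasi-variance against the mean, watching for exploding tails. If they appear, retain those varieties and add farms, or report the order alone. Allow about 30 farms per variety when the genetic standard deviation is under twice the residual, and possibly more than 100 otherwise. Check these approximate targets by simulating the design with spreads exceeding your estimate.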